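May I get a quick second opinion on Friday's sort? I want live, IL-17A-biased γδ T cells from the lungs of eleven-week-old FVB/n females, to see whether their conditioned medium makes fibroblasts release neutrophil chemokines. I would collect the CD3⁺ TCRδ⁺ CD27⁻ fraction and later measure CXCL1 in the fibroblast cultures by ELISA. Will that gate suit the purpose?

Yes, it will. The trouble with this strain comes when NK1.1 is used to pick out IFNγ-biased γδ T cells, since its staining favors the IL-17-biased subset in FVB/n, opposite to C57BL/6J. You are selecting by absence of CD27, which still enriches IL-17A-biased cells in FVB/n lung.

Remove dead cells with a viability dye and draw the CD27 cutoff from a fluorescence-minus-one tube. Allow for around 5,000 sorted γδ T cells per lung, most of them CD27⁻, and pool enough to fill your wells. Keep Friday's gate as it is.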